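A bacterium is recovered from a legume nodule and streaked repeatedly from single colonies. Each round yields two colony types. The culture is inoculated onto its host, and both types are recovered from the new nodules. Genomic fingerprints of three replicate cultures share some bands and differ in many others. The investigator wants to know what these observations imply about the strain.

The disagreement among replicate fingerprints is the telling detail. One genome should give a reproducible pattern, whereas two genomes in shifting proportions need not.

Work backward from there. If two organisms cling together, one clump can found a colony containing both. They can also share a nodule, even when only one nodulates. A mixture therefore predicts the same persistence as dimorphism, and only separating the cells can distinguish them.

Accordingly, vortex one colony in buffer with sodium deoxycholate for five minutes at maximum speed. Evidence for this treatment is limited, so compare several dilute concentrations with detergent-free buffer, choosing one that spares both types. Plate dilutions, wait at least a week, and subculture several colonies of each type. Check their morphology, fingerprints and 16S identity, then test each line alone on plants beside uninoculated controls.

If the descendants breed true and differ genetically, there were separate strains, and earlier measurements need repeating. If they match genetically and still produce both types, dimorphism is plausible. Until tested, purity remains unresolved.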